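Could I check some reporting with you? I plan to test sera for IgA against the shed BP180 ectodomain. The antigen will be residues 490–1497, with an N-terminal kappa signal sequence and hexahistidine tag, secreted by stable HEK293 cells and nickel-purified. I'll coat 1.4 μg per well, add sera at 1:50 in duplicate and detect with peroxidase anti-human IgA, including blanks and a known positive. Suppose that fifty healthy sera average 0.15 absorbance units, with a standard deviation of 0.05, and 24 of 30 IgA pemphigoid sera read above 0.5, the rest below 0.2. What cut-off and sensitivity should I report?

Your healthy mean plus three standard deviations is 0.15 + 0.15 = 0.30, while two standard deviations gives 0.25. Healthy ELISA readings are often skewed upwards, which can make such limits optimistic, but that hardly affects sensitivity here. No patient falls between 0.2 and 0.5, so any threshold in that gap identifies the same 24.

I did consider whether an ectodomain made without its membrane anchor, in kidney-derived cells, might fail to form the native collagen trimer and so miss some antibodies. To change your interpretation, that would have to account for several of the six negatives. It seems unlikely. Your construct retains the NC16A region and the whole collagenous portion, HEK293 cells can hydroxylate and secrete collagenous proteins, and the natural shed antigen is itself a soluble trimer without an anchor. Many BP180 epitopes also survive denaturation, and 24 strong positives show that relevant ones are displayed. The negatives could readily have little circulating IgA, or antibodies to other targets or to epitopes created by cleavage. Whatever the reason, they count as misses for this assay, so the measured sensitivity stands.

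I would report a cut-off of 0.30 absorbance units, defined as the mean plus three standard deviations of 50 healthy sera, and a sensitivity of 80% (24 of 30; Wilson 95% confidence interval about 63–90%). State that this applies to IgA against recombinant residues 490–1497 at 1:50, in patients diagnosed independently of the ELISA. Give the actual number of healthy sera below 0.30 too, noting that specificity estimated from the sera that set the threshold is provisional.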